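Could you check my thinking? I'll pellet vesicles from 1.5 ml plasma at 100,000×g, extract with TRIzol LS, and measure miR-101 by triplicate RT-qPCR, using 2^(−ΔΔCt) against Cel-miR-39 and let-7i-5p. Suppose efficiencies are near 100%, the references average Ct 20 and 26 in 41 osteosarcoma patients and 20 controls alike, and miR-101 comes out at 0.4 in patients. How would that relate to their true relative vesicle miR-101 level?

It should be a fair estimate: your patients would have about 40% of the control level of miR-101 in their vesicle preparations, or roughly 2.5-fold less.

Working through it, efficiencies near 100% mean that each cycle is a doubling, so 0.4 corresponds to miR-101 appearing about 1.3 cycles later in patients. The thing I'd wonder about is the denominator, because if osteosarcoma raised let-7i-5p, unchanged miR-101 would look reduced. But let-7i-5p averages Ct 26 in both groups, from the same plasma volume. Could poorer extraction or PCR inhibition in patients be hiding a real rise? That would also delay the Cel-miR-39 spike-in, and it sits at 20 in both. So neither reference is creating the difference, and normalising to either or both gives the same answer. The six-cycle gap between them simply cancels in the ΔΔCt.

I think your reasoning holds. I'd compare the groups using each person's ΔCt, with the triplicates averaged, and report 0.4 with its back-transformed confidence interval.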